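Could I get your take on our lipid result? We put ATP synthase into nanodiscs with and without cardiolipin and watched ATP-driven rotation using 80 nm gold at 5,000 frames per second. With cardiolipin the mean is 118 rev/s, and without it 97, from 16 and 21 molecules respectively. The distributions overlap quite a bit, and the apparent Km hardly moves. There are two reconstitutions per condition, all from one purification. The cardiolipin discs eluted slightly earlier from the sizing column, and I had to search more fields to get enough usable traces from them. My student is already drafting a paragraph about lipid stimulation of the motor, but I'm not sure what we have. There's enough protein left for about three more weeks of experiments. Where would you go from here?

You have a hint worth testing, but I would hold the paragraph on stimulation. The difference is about 22%, yet the real replication is two reconstitutions per condition, and the cardiolipin molecules may have been more heavily selected.

I see three main explanations:

- Selection or preparation variability is my first concern. Searching more fields could mean that you sampled a different subset. Keeping only clear circles can favour slow rotors without changing Km, so unequal selection could either widen or narrow the gap. A few degrees of temperature drift could also produce it.
- The discs may differ physically. Earlier elution could reflect larger discs, altered charge or some aggregation, which might change attachment or drag on the gold.
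- Cardiolipin may really speed up the motor. An unchanged Km is compatible with that, but does not distinguish it from the others.

Spend the first two days on existing data. Track every particle and reselect blind, using a fixed threshold for excess forward over reverse power in the spectrum of x + iy, without requiring a visible ring. Separate running from pauses and take speed from the peak of forward minus reverse power, since angle tracking loses turns in noisy traces. Compare spectral speeds of your original picks and the other rotors to see whether selection mattered here. Plot each molecule by reconstitution and recording day. Count rotors as a fraction of bound particles. If one reconstitution carries the effect, you have little evidence so far.

Then use two weeks for three or four new pairs of reconstitutions, each pair made side by side and recorded on the same day with coded samples. Use only saturating ATP, apart from a no-ATP control to check the threshold, measure the chamber temperature, and aim for at least 15 to 20 molecules per sample. Analyse the paired differences between reconstitutions. Run an NADH-coupled ATPase assay on each sample too, normalised to enzyme content, and check inhibition by DCCD, since motors uncoupled from Fo can run faster.

Keep the last week for the leading alternative. Compare early and late column fractions, because speed that follows elution position within one lipid condition implicates the discs. If it does not, try 40 nm gold to see whether the effect survives at lower drag.

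A consistent increase with preserved inhibitor sensitivity would justify the claim, ideally confirmed later with a second purification. For now, your student can write that mean rotation was faster among the selected molecules in the cardiolipin preparations, with overlapping distributions.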